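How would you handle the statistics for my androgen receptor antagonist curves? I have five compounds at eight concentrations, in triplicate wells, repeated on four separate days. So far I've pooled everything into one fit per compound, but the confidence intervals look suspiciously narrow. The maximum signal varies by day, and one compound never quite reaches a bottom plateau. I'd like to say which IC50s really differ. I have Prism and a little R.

Fit each day separately and compare logIC50s with n = 4. Pooling treats replicate wells as independent experiments, which shrinks your intervals.

1. Normalise each day to agonist alone (100%) and no agonist (0%).
2. Average the triplicates and fit four-parameter curves in Prism.
3. For the incomplete curve, fix the bottom at zero if full inhibition is plausible, and disclose that. Extend the doses if solubility and viability allow. If it never crosses 50%, report "greater than the top dose" and omit it from testing.
4. Run repeated-measures ANOVA on the logIC50s, matched by day, with Tukey's comparisons.
5. Report geometric mean IC50s and fold differences with 95% confidence intervals.

If daily fits are unstable, share each compound's Hill slope across days.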